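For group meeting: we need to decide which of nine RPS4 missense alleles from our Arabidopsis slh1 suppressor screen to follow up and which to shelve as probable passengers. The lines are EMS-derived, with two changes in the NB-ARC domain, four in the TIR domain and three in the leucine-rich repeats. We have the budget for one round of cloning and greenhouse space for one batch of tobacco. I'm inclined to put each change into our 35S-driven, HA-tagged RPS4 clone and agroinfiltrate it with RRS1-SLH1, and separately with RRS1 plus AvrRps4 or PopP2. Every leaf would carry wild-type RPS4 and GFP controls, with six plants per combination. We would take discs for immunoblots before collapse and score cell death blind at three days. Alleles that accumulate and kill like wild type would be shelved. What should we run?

A leaf that fails to collapse would be fairly easy for us to read. The discs would separate missing protein from inactive protein, while wild type and GFP on every leaf cover variation in leaf age and infiltration. The HA tag is shared by all constructs, so it is unlikely to create differences by itself. Our risk lies with the leaves that do collapse, because those send alleles to the shelf.

Where does all that 35S-driven RPS4 end up? Some pairs with RRS1, as intended, but any excess remains unpartnered, and abundant RPS4 can kill tobacco cells on its own. An allele that cannot receive the signal from RRS1, exactly the kind we want, might therefore kill like wild type in all three combinations. GFP would not reveal this. We need to know that RPS4 with ordinary RRS1 stays quiet until an effector arrives.

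Even then, overproduction could hide a real defect. A protein that mostly misfolds might still yield enough working receptor to trigger collapse, although it falls short at native levels in Arabidopsis. A nominally missense change could also disturb splicing in a way our clone does not reproduce. We cannot say how many alleles behave like this, but nine hits in the required partner of RRS1 are unlikely to be mostly passengers. A wild-type result in tobacco is weak evidence against that background.

So we should clone all nine and run the planned comparisons, adding a patch of each RPS4 variant with RRS1 and no effector. We will count death as evidence of normal activation only where that patch stays healthy. Alleles that lose activity get followed up first. Those that kill normally remain unresolved, and we shelve one only if suppression segregates away from it in a backcross, which we can score on plates without more cloning or tobacco.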